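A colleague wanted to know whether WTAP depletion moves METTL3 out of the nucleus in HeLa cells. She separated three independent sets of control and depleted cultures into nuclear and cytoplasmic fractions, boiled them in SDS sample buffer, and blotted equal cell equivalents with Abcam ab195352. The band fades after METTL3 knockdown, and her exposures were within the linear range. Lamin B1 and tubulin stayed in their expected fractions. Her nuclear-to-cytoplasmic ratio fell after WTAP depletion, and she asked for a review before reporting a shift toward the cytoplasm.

Band intensities like these arise when compartments are physically separated and their proteins are unfolded, resolved by size and probed on a membrane. Their ratio is meaningful if the fractions are clean and the antibody recognizes METTL3 from both.

That second condition deserves a thought with ab195352. In immunofluorescence, it stains nuclear METTL3 but largely misses the cytoplasmic pool, despite passing knockdown validation. Had her ratio come from stained cells, she would have needed to repeat the staining with Proteintech 15073-1-AP and confirm its cytoplasmic sensitivity.

Her samples, however, were boiled in SDS and blotted. On denaturing westerns, ab195352 detects both pools, so there is no reason to change antibodies or repeat the work.

The ordinary analysis stands. For each culture, divide the background-subtracted nuclear band by the background-subtracted cytoplasmic band, then compare conditions across the independent preparations. Equal cell equivalents make the lanes comparable, and the markers argue against cross-contamination. She should show both bands with those markers and report the shift as planned.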